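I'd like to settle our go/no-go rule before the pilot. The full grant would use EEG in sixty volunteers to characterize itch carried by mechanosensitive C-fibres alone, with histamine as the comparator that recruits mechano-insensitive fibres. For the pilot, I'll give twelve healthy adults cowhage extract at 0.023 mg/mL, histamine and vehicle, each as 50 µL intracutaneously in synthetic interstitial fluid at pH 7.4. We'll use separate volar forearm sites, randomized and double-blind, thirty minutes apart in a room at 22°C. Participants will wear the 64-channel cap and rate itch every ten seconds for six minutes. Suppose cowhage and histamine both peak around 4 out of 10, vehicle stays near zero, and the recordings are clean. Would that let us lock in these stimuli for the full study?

Matched itch, a silent vehicle and clean recordings would tell me that the stimuli work and that the EEG is feasible. The grant needs something more, namely that cowhage itch is carried without the mechano-insensitive fibres, so I have to ask whether any pilot outcome tests that.

The ordinary worries look manageable. A vehicle near zero argues against the needle, volume or pH causing the itch. Separate sites, randomization and thirty minute gaps limit carryover, and blinding limits expectation. Twelve people are enough to establish that both stimuli give usable ratings.

The delivery route bothers me more. Cowhage's reputation for selectivity rests on spicules, which deposit tiny amounts very superficially, among the endings of mechanosensitive fibres. Here I would be injecting 50 µL of extract into the dermis, where it can reach deeper endings and mast cells. It might recruit mechano-insensitive fibres directly or through released histamine. I don't know that it will, but I can't carry the selectivity of spicules over to an injection. A rating of 4 could arise through either pathway, and scalp EEG can't identify the peripheral fibre class. The pilot could thus pass perfectly while comparing two overlapping inputs.

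Is there a cheap way to tell? In human skin, a widespread axon reflex flare depends mainly on mechano-insensitive C-fibres. Histamine should produce one, whereas a stimulus that spares those fibres should give little beyond the local injection response. The pilot already contains the positive and negative controls. A wheal would be less informative, since it reflects local vascular leakage. Even an absent flare would not exclude thinly myelinated A-fibres, which cowhage can also excite, so it would not establish the word "alone".

I'm confident that these results would not suffice to lock in the stimuli. I would add laser speckle or laser Doppler imaging before and after each injection, and make the go decision require matched itch, a clear histamine flare, and a cowhage flare area within a prespecified small margin of vehicle. A spreading cowhage flare would mean no-go for the injected extract. If it passes, I would describe the stimulus in the grant as preferentially recruiting mechanosensitive afferents.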